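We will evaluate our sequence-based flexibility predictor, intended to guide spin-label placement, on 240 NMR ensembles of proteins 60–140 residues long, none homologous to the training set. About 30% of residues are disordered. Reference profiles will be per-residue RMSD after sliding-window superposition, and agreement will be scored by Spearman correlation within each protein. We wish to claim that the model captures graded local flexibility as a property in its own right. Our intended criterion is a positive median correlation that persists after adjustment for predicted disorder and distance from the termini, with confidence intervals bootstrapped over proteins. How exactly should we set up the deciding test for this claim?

The natural expectation is that a correlation surviving adjustment for disorder and terminal distance reflects graded flexibility. Homology leakage is excluded, and bootstrapping over 240 proteins respects the dependence between neighboring residues, so neither worries me much. But could a model that knows nothing about graded flexibility still pass?

I think it could, because of what your reference measures. Sliding-window superposition removes the displacement of whole segments and leaves variation in local backbone shape. Helices, held by short-range restraints, will superimpose tightly, strands usually somewhat less so, and loops least well. A model that merely recognizes secondary structure would therefore rank residues correctly in most proteins. Your adjustment would leave much of that signal intact, since an ordered loop and a helix can both have low predicted disorder. With 30% of residues disordered, errors in the disorder prediction could also let a simple distinction between order and disorder leak through.

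So the comparison has to be among structurally alike residues. I would assign helix, strand and coil by consensus DSSP across each ensemble, fix the window length beforehand, and exclude windows touching disordered segments, defined independently of your model. Within each protein, compute a partial Spearman correlation controlling for your two covariates, the residue's structural class, and the helix and strand fractions of its window. Those fractions matter because a window straddling a boundary produces a smooth gradient from purely categorical information.

Your present criterion seems to me quite likely to pass even if the claim is false. Make the deciding test this correlation adjusted for secondary structure, requiring the lower 95% bootstrap bound on its median to exceed a small, prespecified useful value. If it fails, claim only that the model tracks structural class and disorder. If it passes, claim graded prediction of local ensemble variability, since NMR spread reflects restraint density as well as motion.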